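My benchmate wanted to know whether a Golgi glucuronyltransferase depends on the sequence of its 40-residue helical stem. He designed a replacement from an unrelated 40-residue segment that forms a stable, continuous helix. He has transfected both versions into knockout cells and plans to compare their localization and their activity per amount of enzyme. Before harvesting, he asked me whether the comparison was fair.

I said it was. Matching residue counts fails to control length when a helix becomes a flexible chain, which can stretch more than twice as far. That case needs a series including a roughly half-length linker, judged by its best member. Here both segments are helices, so each spans about 60 Å, and halving his would introduce a mismatch. He should harvest as planned. Normal activity would show that the native sequence is dispensable for activity in this setting, while a loss would justify examining what the native side chains contribute.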